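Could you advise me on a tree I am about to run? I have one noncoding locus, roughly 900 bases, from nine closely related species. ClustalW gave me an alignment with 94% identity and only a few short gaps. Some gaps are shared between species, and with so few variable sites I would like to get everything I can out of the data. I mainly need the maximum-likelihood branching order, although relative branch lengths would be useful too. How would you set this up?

Your gaps were placed by ClustalW, and that matters more than your high identity. It tends to squeeze unrelated bases into one column, replacing gaps with mismatches. A likelihood that models indels per column takes those bases as homologous and permits at most one insertion there, so it reconstructs events that never happened. Identity and gap content may hardly move, so they cannot reassure you.

For branching order, start with gaps as missing. With a perfect alignment, modeling indels would give a worthwhile gain, but with yours I would expect it to trail slightly. I would expect a narrow win only with much scarcer substitutions, around 2%, and about as many gaps.

For relative lengths, fit the indel model too. It can keep an advantage of around a tenth in branch score distance, measured after scaling each tree to a mean branch length of one. First count your gap lengths, though. Because it reads one long gap as many events, gaps of mostly three bases remove nearly all its topological benefit even without alignment error, and a tail of long ones makes it lose. Branch scores suffer in both cases.

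To test the choice, simulate nine-species families on known trees and save the true alignments. Remove the gaps and realign exactly as you did your locus, tuning the simulation until the realigned identity and gap content resemble yours. Analyze both versions both ways. From the rates of recovering the right topology, compute 100 × (indel − missing) / max(indel, missing), and resample the simulated trees for a bootstrap interval. Go by the realigned value, where a negative number favors gaps as missing.

A few percent will not tell you which of your two trees is right. The evidence is also narrow, covering small simulated trees, this aligner and one single-residue model, so repeat the check if you change tools.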